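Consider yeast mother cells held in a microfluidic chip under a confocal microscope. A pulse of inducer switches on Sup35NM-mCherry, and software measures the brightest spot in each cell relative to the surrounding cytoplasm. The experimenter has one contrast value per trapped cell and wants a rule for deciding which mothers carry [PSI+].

Let A be a spot's aggregate-bound fluorescence, S the local signal from soluble intact fusion, and F that from fluorescent fragments. Then:

Contrast = (A + S + F)/(S + F) = 1 + A/(S + F).

Contrast approaches one when aggregates are absent, but also when cleavage lowers A and raises F. This probably explains why [PSI+] cells usually look featureless with Sup35NM-mCherry, though proof is lacking. Low contrast therefore cannot establish [psi-].

Switch to Sup35NM-GFP or Sup35NM-TagRFP-T, and believe negatives only if known [PSI+] cells show spots with the same construct, chip and pulse.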